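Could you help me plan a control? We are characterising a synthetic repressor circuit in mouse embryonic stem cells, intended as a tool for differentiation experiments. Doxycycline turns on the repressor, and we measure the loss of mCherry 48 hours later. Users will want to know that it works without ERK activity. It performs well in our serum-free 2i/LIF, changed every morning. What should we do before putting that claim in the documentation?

The customary evidence is that a response survives 2i, but that medium can leave ERK active for much of the day. With CHIR99021 present, phospho-ERK reappears about 8 hours after a change despite 1 µM PD0325901, with no transgene induction needed. Nanog autorepression illustrates the risk, since it continues in 2i and stops in PD alone.

Base your claim on serum/LIF with 1 µM PD alone, where suppression lasts through 24 hours. Also carry serum/LIF with vehicle, 3 µM CHIR, and both inhibitors, plus your usual medium. Allow two passages for adaptation.

Next, blot phospho-ERK and total ERK at 1, 4, 8, 12, 16 and 24 hours after each feed, loading PD and 2i samples together. Reports of the rebound are mixed, so your own line must decide.

Finally, confirm repressor induction in every medium and calculate 1 − (induced/uninduced) from background-subtracted mCherry medians, with at least three biological replicates. Make the claim if repression holds while phospho-ERK stays suppressed. If it fails in PD alone, cross-check with 2 µM SU5402 without CHIR.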